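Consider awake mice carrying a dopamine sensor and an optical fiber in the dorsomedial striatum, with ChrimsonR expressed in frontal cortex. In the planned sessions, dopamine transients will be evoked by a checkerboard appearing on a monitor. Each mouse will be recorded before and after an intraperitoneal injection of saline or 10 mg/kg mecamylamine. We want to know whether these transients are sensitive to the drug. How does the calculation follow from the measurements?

Write the baseline signal as B = gD, where D is evoked dopamine and g is the recording gain, assuming a roughly linear sensor. After injection, time and handling scale the signal by h, and the drug leaves a fraction f. The later signal is then A = gDhf.

Dividing cancels the gain, so A/B = hf on the drug day and A/B = h on the saline day. With matched sessions, it follows that:

f = (A/B with drug) ÷ (A/B with saline).

This fraction describes what the injection does. Trouble arises when dopamine is evoked by optogenetic stimulation of frontal terminals and a value near one is read as independence from nicotinic receptors. That response withstands injection but loses more than half under local infusion.

Here the stimulus is a checkerboard, and the opsin is not being driven. Injection at this dose is enough to detect the sensitivity of visually evoked dopamine, so expect f below one half. The question does not require locating the drug's action. Inject as planned, calculate f for each mouse, and test it against one.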